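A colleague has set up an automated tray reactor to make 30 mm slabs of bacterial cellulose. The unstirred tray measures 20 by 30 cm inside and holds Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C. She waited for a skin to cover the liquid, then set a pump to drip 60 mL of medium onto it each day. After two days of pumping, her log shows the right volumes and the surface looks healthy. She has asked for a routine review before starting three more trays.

Restart with woven stainless steel mesh, of about 1 mm aperture, fixed at the initial liquid surface. Her pellicle is floating, and as it gains weight, even this gentle feed can submerge it. A new one then forms above, so she is likely to harvest a pile of loose sheets however accurate the pump is.

The aperture matters because the cellulose has to grow into the openings. At about 0.2 mm it just rests on the wire, while at 2 mm it grips so hard that more is lost at harvest.

The revised run should go as follows.

1. Hang sterile mesh from the rim, rigid and level across the whole tray.
2. Add inoculated medium until the meniscus sits at the mesh, and let the first pellicle form within it.
3. Start feeding about 1 mm daily from above. The volume in millilitres is 0.1 times the internal area in square centimetres, so her 60 mL is correct. Leave the mesh where it is.
4. Measure thickness daily, expecting a gain of slightly under 1 mm. Allow roughly five to six weeks, with the drip outlets well above the final height.
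5. If liquid gaps appear between layers, check the attachment first. Turn the pump down if medium keeps pooling.
6. Peel off the slab, wash it and cut it vertically. Bonded laminations are acceptable, but layers that slide apart mean the run failed. An identically fed tray without mesh will show what the anchor contributes.

The aperture rests on limited, qualitative evidence, and the feed depth is approximate. For this new reactor, she should try values on either side, scoring attachment, delamination and cellulose left on the wire. She should also expect the dried slabs to be less dense than cellulose from unfed culture.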